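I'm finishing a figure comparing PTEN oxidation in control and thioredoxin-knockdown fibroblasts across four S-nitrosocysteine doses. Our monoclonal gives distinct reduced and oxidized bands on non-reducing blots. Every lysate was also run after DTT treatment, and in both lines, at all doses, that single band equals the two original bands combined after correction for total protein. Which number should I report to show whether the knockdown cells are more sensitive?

The standard number is oxidized/(oxidized + reduced), and its weakness is that it assumes equal antibody detection of both forms. S-nitrosocysteine can break that assumption by producing PTEN that some antibodies scarcely detect, which pushes the fraction too low. The sign would be a combined signal that drops with dose and rebounds on reduction.

Your DTT lanes show no such rebound in either line. With your antibody and these cells, the two bands account for the recoverable PTEN, so go ahead with the standard fraction.

Take background-subtracted intensities from unsaturated images and work out 100 × oxidized/(oxidized + reduced) in each lane that received no DTT. Draw one dose curve per cell line, keeping the untreated values visible because the knockdown might raise basal oxidation. To assess sensitivity, test whether the response to dose differs between the lines, using independent experiments as replicates.

In the legend, describe the value as the percentage of PTEN in the shifted form, and mention that the summed bands matched the DTT signal. That tells a reviewer why the ratio is valid here.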